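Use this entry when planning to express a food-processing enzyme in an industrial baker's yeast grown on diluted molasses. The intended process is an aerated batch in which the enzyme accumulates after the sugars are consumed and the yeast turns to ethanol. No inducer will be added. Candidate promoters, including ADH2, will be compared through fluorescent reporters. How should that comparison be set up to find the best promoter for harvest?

1. **Compare promoters over a full batch in the actual molasses medium.** A shortcut screen on ethanol can select the wrong one. In the laboratory strain CEN.PK in minimal medium, ADH2 is strong on fresh ethanol but roughly 30 times weaker after glucose is exhausted. Treat this as a risk to check in baker's yeast on molasses, since ADH2 can switch on fully in rich yeast extract and peptone medium.

2. **Add SSA1 and HXT7 to the panel.** Both rise after the diauxic shift in minimal-medium CEN.PK batches, which makes them sensible alternatives. In that system, SSA1 is the first choice at 48 hours, and both are worth testing at 24 hours.

3. **Run a reporter-free control and wash the cells before reading.** Molasses and the cells themselves can distort fluorescence measurements.

4. **Sample from early growth to harvest.** Measure fluorescence, biomass, sugars and ethanol, including sucrose and fructose as well as glucose. These readings locate the shift, which the clock alone cannot do.

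5. **Rank background-corrected signals at harvest.** An earlier peak need not mean more protein. Record expression on sugar too, as SSA1 may give some.

6. **If ADH2 is weak, check it side by side.** Grow its reporter on 20 g/L glucose and on 2% v/v ethanol in the same base medium and vessels, with SSA1 and reporter-free controls. Read ethanol cultures at mid-log and glucose cultures at 24 and 48 hours, verifying that glucose is gone. Brightness only on supplied ethanol shows the gap in your strain without explaining it. Weakness in both points to the construct, buffer or medium.

7. **Choose, then confirm with the enzyme.** Keep ADH2 if it is strong late in the molasses batch, or if staying off on sugar matters more than output. Otherwise, take the best promoter at harvest and measure enzyme titre with it before scaling up.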